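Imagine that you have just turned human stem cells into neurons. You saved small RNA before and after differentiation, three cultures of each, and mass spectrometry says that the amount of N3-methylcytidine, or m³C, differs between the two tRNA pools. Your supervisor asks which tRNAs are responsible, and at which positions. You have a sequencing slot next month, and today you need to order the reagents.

You need a reverse transcriptase that makes a mistake at m³C and keeps going. Which would you buy? Many of you will say HIV-1 RT, because it is sloppy, or RT-1306, because it was evolved to read m¹A. But neither reason says anything certain about m³C. Order ProtoScript II. Yes, it comes from M-MuLV, and you might expect it to stall. In fact, you can expect fewer stops than with HIV-1 RT, and slightly more mutations than with either of your suggestions.

At the bench, spike in synthetic m³C RNA, then put on the 3′ adapter. If you can spare it, give two-thirds of the material two hours with AlkB D135S at 25 °C to erase the methyl group. Split what remains into untreated replicates. Now comes the reaction to remember: ProtoScript II, the buffer in the box, 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C. For tRNA, add 16 hours at 35 °C, though we don't know how much that helps. Ligate your second adapter onto the cDNA, so you keep the copies that stopped.

When the reads arrive, ask of each spike-in molecule whether it stopped before the site, stopped just past it, or went through. Divide those that went through with a mutation by everything that reached the site, stops and all. That is also how you check my advice, which rests on one sequence context. With more magnesium, the HIV enzymes might catch up.

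Then, for every cytidine, take non-C calls over coverage. You will mostly see T. One minus the treated rate over the untreated rate gives AlkB sensitivity. Ask for at least 20 reads, 20% mutation and 50% sensitivity, and tune those against background and replicate agreement. Make sure position 32 shows up in serine and threonine tRNAs.

Finally, compare neurons with stem cells. Without calibration you can claim only relative change, and any new site needs a second method behind it.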